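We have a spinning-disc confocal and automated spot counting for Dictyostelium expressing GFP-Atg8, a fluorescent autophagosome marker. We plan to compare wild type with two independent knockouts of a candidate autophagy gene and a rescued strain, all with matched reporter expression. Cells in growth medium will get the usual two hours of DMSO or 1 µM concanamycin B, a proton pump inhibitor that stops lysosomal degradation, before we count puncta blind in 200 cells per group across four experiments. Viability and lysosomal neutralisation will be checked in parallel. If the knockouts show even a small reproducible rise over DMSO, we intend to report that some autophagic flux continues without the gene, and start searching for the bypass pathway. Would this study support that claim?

The software counts spots of GFP-Atg8 bright enough to cross a threshold. A rise under concanamycin means flux only if those spots are completed autophagosomes that would otherwise have been degraded, and that requires the drug to change their removal without changing their formation.

Counting error is a minor concern. Blinding, matched expression and four experiments should expose a consistent difference, provided the experiment is the unit of analysis. Incomplete inhibition would shrink a rise and is covered by the neutralisation check, while the viability check addresses dying cells. Neutralisation also restores the fluorescence of GFP quenched in acidic compartments, but that signal would at least imply that some reporter had reached them.

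Unchanged formation is much harder to assume. Growing Dictyostelium feed by taking up medium and digesting it in acidic compartments. Blocking the proton pump therefore cuts their nutrient supply even in rich medium, and two hours is ample for a starvation response that lowers TORC1 activity and initiates autophagy. A knockout blocked at a later step could then recruit more Atg8 to stalled membranes, none of which would ever reach a lysosome. Autophagy mutants also accumulate protein aggregates that trap GFP-Atg8, and drug stress could add to these. Either route would give a small, reproducible rise with zero flux. Both knockouts would share it, rescue would restore the normal response, and the cells could be alive with fully neutralised lysosomes, so every planned control would pass.

The study would therefore not support the claim as designed. The ambiguity is certain, although how much the drug would induce puncta here is unknown. Before searching for a bypass, measure delivery without concanamycin, using RFP-GFP-Atg8 to count red-only puncta in acidic compartments. Include an atg1 null in both assays to establish the background when autophagy is blocked. Delivery reproducibly above that background would be good evidence of residual flux, whereas a drug-induced rise alone would not.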